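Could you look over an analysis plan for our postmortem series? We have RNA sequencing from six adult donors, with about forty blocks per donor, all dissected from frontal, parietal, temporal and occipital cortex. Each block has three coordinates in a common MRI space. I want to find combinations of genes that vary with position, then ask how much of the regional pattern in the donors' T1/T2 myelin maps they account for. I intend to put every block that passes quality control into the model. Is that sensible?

Yes, go ahead with those blocks. The choice of samples needs more thought when a dataset also contains subcortex, brainstem and cerebellum. In the adult human Allen atlas, partial least squares (PLS) gradients explain cortical myelination better when those structures stay in the fit, so discarding them at the start is a mistake there. Your dissection covers only cortex. You have no other samples to include, and a cortical fit is the right one for this series.

1. Run PLS with the expression matrix as the predictors and the three coordinates of each block as the responses. Keep three components. The myelin maps play no part in this step.
2. Calculate each block's expression score on each component.
3. Interpolate the scores onto the cortical surface.
4. Average the scores and the T1/T2 values within the same parcels.
5. Regress parcel T1/T2 on all three gradients together, and report the variance explained.

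Describe the gradients in your methods as fitted on cortex, and proceed with the series you have.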